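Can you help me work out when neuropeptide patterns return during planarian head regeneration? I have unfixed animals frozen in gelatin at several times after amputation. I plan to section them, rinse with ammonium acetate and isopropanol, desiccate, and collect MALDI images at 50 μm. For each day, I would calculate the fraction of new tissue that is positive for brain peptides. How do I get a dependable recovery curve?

Change the drying first, because your curve depends on intact regenerating tissue. A desiccator or nitrogen stream can fracture rinsed sections, and damage to the delicate new head could masquerade as delayed recovery. Transfer sections straight from isopropanol, without any air drying, into a critical point dryer. Flush out the alcohol with liquid CO₂, exceed 31 °C and 1200 psi for 4 min, then depressurize gradually with the chamber warm. This avoids capillary stress while keeping neuropeptides mappable. Some loss remains possible, so use before-and-after photographs to exclude damaged areas from your fractions.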